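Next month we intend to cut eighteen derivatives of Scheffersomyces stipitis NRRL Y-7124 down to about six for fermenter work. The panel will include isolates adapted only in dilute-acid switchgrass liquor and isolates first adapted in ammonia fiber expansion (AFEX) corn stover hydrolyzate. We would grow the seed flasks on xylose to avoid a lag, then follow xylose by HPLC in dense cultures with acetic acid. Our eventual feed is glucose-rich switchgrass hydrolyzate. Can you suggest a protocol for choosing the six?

A xylose uptake rate measured under these conditions reflects both the strain and the sugar its seed grew on, strongly enough to reverse rankings. Xylose-grown seed favors AFEX-adapted strains. With glucose-grown seed those resemble the parent, while liquor-adapted cells can run two to three times as fast as it does, because they roughly hold their rate and it loses about two-thirds. Your xylose-only plan could therefore miss about half of the improved isolates.

1. Start two defined-medium precultures of every isolate and the parent, one with 150 g/L glucose and the other with 150 g/L xylose. That makes 38 flasks. Grow them for 96 h at 25°C and pH 6. Keep to that harvest time, as the reversal is established for one liquor-adapted line under these conditions and is unproven for younger seed.

2. Measure residual sugar and ethanol at harvest. Liquor adaptation may ease the change from glucose to xylose, but the cells could also just finish preculture in better shape, and these readings help reveal differences in condition.

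3. Pitch each preculture at an A620 of 50 into defined medium at pH 6.0 containing 75 g/L xylose and 5, 10 or 15 g/L acetic acid. One full replicate takes 114 cultures.

4. Divide the xylose consumed per liter by elapsed time and mean biomass concentration. Average this specific rate across the acid levels, keeping the two precultures apart.

5. Rank glucose-grown isolates against the glucose-grown parent, and xylose-grown isolates against the xylose-grown parent.

6. Fill your six places from the top of both lists. Keep a xylose-grown winner even if it comes last after glucose. The glucose-grown order carries over only weakly to glucose-rich switchgrass hydrolyzate, where a bottom-ranked strain can have the highest volumetric ethanol productivity.

7. Ferment your real feed with those six and the parent, and select on both volumetric and specific rates.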